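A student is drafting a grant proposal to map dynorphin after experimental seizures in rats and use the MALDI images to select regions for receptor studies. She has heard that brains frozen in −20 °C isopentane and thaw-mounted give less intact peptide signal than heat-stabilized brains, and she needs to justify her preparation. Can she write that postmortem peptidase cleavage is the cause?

Question 1. What can she state outright?

Many intact dynorphins, enkephalins and tachykinins give roughly a half to a sixth as much signal after that freezing procedure as after heat stabilization, even when freezing starts a minute after decapitation. Their fragments are about two to ten times stronger. Heating first improves detection of the intact forms.

Question 2. Does that let her name peptidases as the cause?

She can call them the probable cause, but should go no further. Weaker parents alongside stronger fragments fit cleavage well, and 95 °C denatures most enzymes while freezing only suspends them. However, intensity also depends on how readily a peptide is extracted and ionized, and some of the gain could arise there.

Question 3. What should go in the proposal?

She should commit to heating, since choosing regions from weakened maps risks overlooking some that contain dynorphin. She should write: "Fresh brains will be stabilized at 95 °C and then stored at −80 °C, because freezing alone yields lower intact neuropeptide signals, most plausibly through postmortem proteolysis."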